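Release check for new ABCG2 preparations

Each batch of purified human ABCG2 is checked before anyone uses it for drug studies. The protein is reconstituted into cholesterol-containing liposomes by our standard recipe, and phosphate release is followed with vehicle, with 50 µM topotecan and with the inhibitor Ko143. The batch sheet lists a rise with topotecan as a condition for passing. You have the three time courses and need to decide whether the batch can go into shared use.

Apply the criterion as written. Topotecan can lower ABCG2 activity when the drug-free cycle is faster than the drug-loaded one, as happens in MSP1D1 nanodiscs. These batches are in liposomes, where the drug-free cycle is slow and topotecan is an established stimulator, so a rise is the right expectation.

1. Fit the linear part of each time course and divide the slope by the amount of protein. Later points can underestimate the rate as ATP is used up.
2. Confirm that Ko143 suppresses hydrolysis, because this ties the signal to ABCG2 and helps exclude a contaminating ATPase.
3. Divide the topotecan rate by the vehicle rate from the same preparation. Pass the batch if the ratio exceeds one by clearly more than the assay's usual scatter, since this shows that the protein responds to substrate.
4. If there is no rise, repeat with fresh topotecan to rule out a bad stock. Hold back a batch that fails again, because in this membrane the result points to a fault in the protein or its reconstitution.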